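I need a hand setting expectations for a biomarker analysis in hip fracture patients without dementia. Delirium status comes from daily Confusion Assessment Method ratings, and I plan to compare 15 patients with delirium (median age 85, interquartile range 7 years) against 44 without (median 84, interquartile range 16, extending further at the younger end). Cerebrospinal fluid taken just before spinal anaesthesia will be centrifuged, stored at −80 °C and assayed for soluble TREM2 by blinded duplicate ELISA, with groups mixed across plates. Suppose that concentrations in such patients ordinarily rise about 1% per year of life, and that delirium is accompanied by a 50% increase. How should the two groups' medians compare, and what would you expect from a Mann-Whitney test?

Let's put age on the board first, because the comparison group has more young patients. At 1% per year, the one-year gap in medians gives about 1%. Even if the younger tail makes the effective gap five years, we get only 5%. Producing a 50% difference would take about 40 years, so age can nudge our result but cannot plausibly explain it.

Now let's follow a soluble TREM2 molecule. It is shed by microglia, enters the cerebrospinal fluid and is collected before the spinal anaesthetic or surgery can affect it. Centrifugation removes cells, and it is reasonably stable frozen. Some may stick to the tube, but we have no reason to expect a loss that differs by diagnosis, and mixing groups across plates spreads assay variation evenly.

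We should also ask whether the microglia are in the relevant state at collection. Some patients may become delirious only after surgery, and a rise beginning then would be missed. Here we are taking the 50% increase as present in the sampled fluid, so onset timing bears on whether the marker precedes or accompanies delirium, and is worth recording.

What remains is scatter between patients. On the natural-log scale our shift is 0.41. If we assume a rough standard deviation of 0.5, a randomly chosen delirium patient exceeds a comparison patient about 72% of the time. With 15 and 44 patients, that corresponds to a z of about 2.5.

We should expect the delirium median to be about 1.5 times the other, with age adding a few percent at most and the distributions still overlapping. Mann-Whitney will probably be significant, with a typical p near 0.01–0.02. Power is roughly 60–90% for log standard deviations from 0.6 down to 0.4, so a miss is possible, and age adjustment should change little.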